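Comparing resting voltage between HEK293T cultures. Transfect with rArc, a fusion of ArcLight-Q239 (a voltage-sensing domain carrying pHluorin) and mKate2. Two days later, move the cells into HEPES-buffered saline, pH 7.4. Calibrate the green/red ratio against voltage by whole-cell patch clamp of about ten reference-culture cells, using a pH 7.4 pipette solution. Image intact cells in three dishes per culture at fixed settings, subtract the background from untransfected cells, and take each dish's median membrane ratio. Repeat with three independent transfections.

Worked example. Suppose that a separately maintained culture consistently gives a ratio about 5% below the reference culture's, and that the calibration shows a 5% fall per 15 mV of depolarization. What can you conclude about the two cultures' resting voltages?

Read straight off the calibration, the second culture is about 15 mV more depolarized. That reading requires voltage to be the only thing changing the ratio, but ArcLight's pHluorin faces the cytoplasm and dims with acidification, while mKate2 changes much less.

How much acidification would it take? With a pKa near cytoplasmic pH, the green signal changes by very roughly 10–15% per 0.1 pH unit. A difference of only about 0.05 unit could therefore account for the whole result. Separately maintained cultures can easily differ that much through density, metabolism or acid transport.

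Nothing in the protocol excludes this. HEPES fixes the pH outside the cells, and the pipette sets it only inside those being patched. The intact cells regulate their own. Repeated transfections show that the difference is reproducible, but a stable pH difference would reproduce just as well.

To separate the explanations, measure cytoplasmic pH in both cultures in the imaging saline with a calibrated, voltage-insensitive indicator, and correct for rArc's pH response measured at fixed voltage. Alternatively, measure both resting voltages directly by perforated-patch recording.

As it stands, you can conclude that the ratios differ, but not that the resting voltages do. The second culture could be 15 mV depolarized, slightly more acidic at the same voltage, or different in both respects.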